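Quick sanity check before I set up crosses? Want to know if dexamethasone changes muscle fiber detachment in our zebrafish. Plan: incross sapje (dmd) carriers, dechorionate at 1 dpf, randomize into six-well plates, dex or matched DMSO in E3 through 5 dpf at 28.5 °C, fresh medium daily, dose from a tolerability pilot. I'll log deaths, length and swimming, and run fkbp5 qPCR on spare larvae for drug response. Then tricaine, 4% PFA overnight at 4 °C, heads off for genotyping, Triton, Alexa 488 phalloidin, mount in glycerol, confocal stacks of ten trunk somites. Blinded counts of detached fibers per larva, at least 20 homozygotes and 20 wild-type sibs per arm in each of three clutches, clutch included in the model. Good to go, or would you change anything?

The main thing to establish is whether a fiber that detaches in a living larva ends up in your count. Sapje fibers pull away from the myosepta and retract, leaving actin-rich stumps and gaps that phalloidin shows well. Overnight PFA preserves that structure, Triton provides access, and your sequence contains no methanol step to spoil phalloidin binding. Confocal stacks also capture lesions that a single plane would miss. Some early casualties may be cleared by 5 dpf, so the count represents damage present at that age, which is a reasonable endpoint for your question.

Whole larvae could drop out too. If dex killed the worst affected mutants, the survivors would look misleadingly healthy. However, sapje homozygotes normally live well beyond 5 dpf, you have a tolerability pilot, and your death log would expose meaningful losses. Genotyping from heads is particularly useful here, because identifying mutants by their muscle lesions could exclude the very animals that responded. Fixed heads generally yield enough DNA for a short amplicon, and removing them leaves the scored trunk intact.

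Dex could also reduce detachment indirectly by slowing growth or reducing contraction, but your length and swimming records should flag a substantial effect of either kind. Poor exposure is addressed by dechorionation, daily renewal and fkbp5 induction, which makes a negative result interpretable. Handling and fixation might tear fragile fibers, but tricaine limits struggling, both arms receive the same treatment, and wild-type siblings show the background damage. Finally, only a quarter of each incross will be homozygous mutant, so your target implies roughly 100 embryos per arm per clutch with some margin. That is achievable with good clutches.

I would go ahead as planned. I am fairly confident that none of these risks needs a change, and that the design can show whether dex, at your chosen dose, alters the burden of detached fibers at 5 dpf.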